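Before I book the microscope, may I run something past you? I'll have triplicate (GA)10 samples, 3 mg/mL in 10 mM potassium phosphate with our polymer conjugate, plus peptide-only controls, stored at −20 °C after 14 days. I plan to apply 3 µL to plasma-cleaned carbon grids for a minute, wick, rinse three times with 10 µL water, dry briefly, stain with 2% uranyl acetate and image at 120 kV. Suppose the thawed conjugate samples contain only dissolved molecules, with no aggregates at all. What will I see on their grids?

If everything is dissolved, I'd expect rather empty grids. A (GA)10 peptide is only about 1.3 kDa, far too small to pick out by negative stain. Some conjugate will stick to the plasma-cleaned carbon, especially at 3 mg/mL, but that should give a fine texture, or at most tiny specks if the polymer is large.

What could put convincing objects there anyway? The phosphate gives me pause, because uranyl phosphate is very insoluble and forms dark clumps and needles when the stain meets the buffer. For that to happen, though, a fair amount of phosphate must still be on the grid. You start at only 10 mM, wick it off, then rinse three times before staining. If roughly 1 µL remains at each step, every 10 µL rinse dilutes it about tenfold, leaving something like 10 µM, and good wicking would leave less. That is too little to litter the grid with precipitate. The brief drying comes after the rinses, so there is hardly any salt left to crystallise then, either.

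So the first expectation holds. You should see a fairly even, finely grainy grey background, with the occasional dark stain speck or drying edge found on any grid, and no population of fibrils, ribbons or large clumps. Any fibrils in the peptide-only controls should stand out by comparison as pale structures outlined in stain. Go ahead and book the microscope.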